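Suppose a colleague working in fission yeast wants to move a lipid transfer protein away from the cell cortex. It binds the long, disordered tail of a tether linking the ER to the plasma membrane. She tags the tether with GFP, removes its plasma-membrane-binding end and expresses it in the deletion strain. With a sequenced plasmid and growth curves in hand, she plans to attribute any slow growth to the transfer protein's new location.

Her growth curves cannot distinguish relocation from loss of working protein. A tether cut this way can mislocalize and look aggregated. That happens in budding yeast, although labs' results differ, so her own construct deserves a look.

She should image several transformants beside the full-length tether, with an ER marker. If it spreads evenly through the ER, is intact and recruits the transfer protein, she can use it. If it is clumped, faint or elsewhere, she should first try another tag or cut point, both untested remedies, and image again before interpreting growth.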